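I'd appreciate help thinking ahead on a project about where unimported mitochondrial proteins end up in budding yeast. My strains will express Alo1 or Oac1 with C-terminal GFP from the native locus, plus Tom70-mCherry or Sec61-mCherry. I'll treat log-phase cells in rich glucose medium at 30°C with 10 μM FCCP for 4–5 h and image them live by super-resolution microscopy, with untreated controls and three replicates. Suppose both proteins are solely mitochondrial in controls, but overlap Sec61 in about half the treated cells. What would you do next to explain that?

I picture FCCP collapsing the mitochondrial membrane potential and leaving newly made proteins outside with hydrophobic segments exposed. ER targeting factors could readily capture those segments.

Could GFP be sending them there instead? It is soluble, has no ER signal, and allows both fusions to reach mitochondria normally at native expression. It would have to redirect two unrelated proteins only during treatment, so their own hydrophobic regions are a much likelier cause. I also wonder about fragmented mitochondria lying against the ER, but those would give Tom70-positive puncta, which are easy to distinguish from a continuous perinuclear ring.

I would therefore take the ER localisation as real and ask which pathway delivers each protein. I'd repeat the imaging in get1Δ get2Δ and get3Δ cells, alongside emc2Δ and snd2Δ, scoring ER-positive cells and ER intensity. GET is my first candidate, particularly for the hydrophobic carrier Oac1, although Alo1 need not share its route. I'd blot for both proteins to distinguish lost targeting from lower abundance, and see whether they move into cytosolic foci. I'd then confirm any hit by complementation and test for FCCP-dependent binding to the targeting factor.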